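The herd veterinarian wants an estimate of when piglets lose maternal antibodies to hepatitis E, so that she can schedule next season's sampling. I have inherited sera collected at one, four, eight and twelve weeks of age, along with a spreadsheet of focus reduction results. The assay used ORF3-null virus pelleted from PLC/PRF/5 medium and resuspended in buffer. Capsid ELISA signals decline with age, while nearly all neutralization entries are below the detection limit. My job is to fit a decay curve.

Taken literally, this sheet says that neutralizing antibody is gone by the first week. I cannot conclude that until I know the capsids were accessible. Deleting ORF3 does not stop PLC/PRF/5 cells from releasing quasi-enveloped particles, and the membrane travels with them into the pellet. Even titers in the thousands could be hidden.

So the curve must wait for new measurements. I will bring clarified supernatant to 1% sodium deoxycholate, give it 2 hours at 37°C, and collect the retentate from a 50 kDa polyethersulfone unit after 10 minutes at about 3,300 × g. Medium processed alongside it will tell me whether toxicity calls for buffer exchanges.

After retitrating by focus formation, I will check positive and negative pig sera against stripped and mock-treated aliquots. If the positive gives a graded response only after stripping, I have confirmed shielding and can rerun the piglets in fourfold steps.

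Then I can fit log 50% titer against age, treating undetectable values as censored. I will tell her that this dates the loss of anti-capsid activity, which need not coincide with the loss of protection.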